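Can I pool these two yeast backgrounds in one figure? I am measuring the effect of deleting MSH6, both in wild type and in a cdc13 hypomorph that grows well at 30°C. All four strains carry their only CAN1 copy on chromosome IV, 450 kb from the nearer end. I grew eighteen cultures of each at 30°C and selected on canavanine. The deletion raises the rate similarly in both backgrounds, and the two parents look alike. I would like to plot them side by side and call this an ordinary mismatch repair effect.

Yes, that reading is sound. The thing to check with a cdc13 hypomorph is where the reporter sits. At a semi-permissive temperature, even a culture that grows well can contain a minority of cells with long stretches of single-stranded DNA running inward from the telomeres. That DNA mutates readily and can raise a reporter's rate severalfold at 50 kb, with the effect fading by roughly 90 kb.

Your reporter is 450 kb from the nearer end. The exact reach may vary with allele and arm, but you are about five times beyond the expected limit. There is no reason to move CAN1 or add resection controls for this question.

Analyse the cultures as usual. For each, take the mutant frequency f and final cell number N, and solve μ = f/ln(Nμ) iteratively for the rate μ. Plot the four medians separately in the same figure, with 95% confidence intervals, and express each deletion strain relative to its own parent. You can attribute the increase at this locus to loss of Msh6.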